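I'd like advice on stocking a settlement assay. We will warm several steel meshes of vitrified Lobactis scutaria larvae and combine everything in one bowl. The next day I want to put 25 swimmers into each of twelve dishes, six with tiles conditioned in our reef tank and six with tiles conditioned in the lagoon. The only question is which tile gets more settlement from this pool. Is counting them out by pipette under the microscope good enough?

The swimmers in your bowl will be whatever remains motile after cooling into a glass and rewarming. In Lobactis scutaria vitrified on mesh, these bodies look and move normally but typically have about a third to a half of the usual volume. That is likely because larvae crack and the pieces swim on. It becomes a problem when someone divides swimmers by larvae loaded and calls the answer survival, since a single larva might contribute more than once.

Your count does a different job. It puts equal numbers of swimming bodies into each dish, and you make no claim about how many larvae survived freezing. Twenty-five swimmers are twenty-five swimmers however they originated, and both tile types draw on the same pool. The plain count is right, and you need neither volume measurements nor individually frozen larvae.

1. At 24 hours after warming, check that the bowl holds at least the 300 swimmers you need.
2. Use one selection rule throughout. Take normally shaped bodies that swim directionally, and leave stationary, spinning or irregular ones behind.
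3. Mix the pool gently before drawing from it, so that early and late dishes get similar material.
4. Count 25 swimmers into each dish under the microscope. Alternate between tile types as you go, so the easiest ones to catch don't all end up in one treatment.
5. Confirm and record the starting number in every dish.
6. Keep the dishes under the same conditions and score them all after the same interval.
7. Divide settlers by swimmers added for each dish, and compare the two tile types with dishes as your replicates.

In your methods, describe the material as thawed swimmers from a common pool. Go ahead and count them out by pipette as you planned.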